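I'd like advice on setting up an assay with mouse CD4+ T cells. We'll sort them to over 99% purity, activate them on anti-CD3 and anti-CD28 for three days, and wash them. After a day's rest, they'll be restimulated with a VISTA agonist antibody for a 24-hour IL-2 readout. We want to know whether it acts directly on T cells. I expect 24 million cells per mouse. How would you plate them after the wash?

The usual concern is that VISTA-rich myeloid cells could account for any response, but your sort largely deals with that. What remains open is how the cells will live between the wash and the readout. Such choices tend to be made by habit, for good growth, and good growth is no assurance that cells still display the molecule an experiment depends on.

Habit would put your cells at 0.5–1 × 10⁶/mL. If that cost them their VISTA, the agonist would have nothing to bind, and you might wrongly decide that it has no direct action on T cells.

There is reason to suspect this. Activated mouse CD8+ cells lose surface VISTA within 24 hours when seeded below roughly 3 × 10⁶/mL, yet hold it for at least three days when dense. The mechanism is unknown, and the effect hasn't been established in CD4+ cells, so you need a pilot.

Seed washed cells at 0.5, 1, 2, 3 and 5 × 10⁶ live cells/mL, using 200 µL per well in 96-well plates. Stain against an isotype or knockout control before reseeding, at 24 hours and at the planned endpoint. If CD4+ cells behave similarly, the sparse wells should fade while the dense ones stay positive. Choose the lowest density that preserves both staining and viability, and use it for every group through rest and assay. Should that prove to be 3 × 10⁶/mL, resuspend your 24 million cells in no more than 8 mL.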